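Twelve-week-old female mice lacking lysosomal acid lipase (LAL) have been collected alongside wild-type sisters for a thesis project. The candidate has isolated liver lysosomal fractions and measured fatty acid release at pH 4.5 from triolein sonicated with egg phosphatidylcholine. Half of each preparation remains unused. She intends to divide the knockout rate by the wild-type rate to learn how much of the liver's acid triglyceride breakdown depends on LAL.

**1. Will her ratio answer the question?**

It may badly understate LAL's role. The enzyme needs negatively charged phospholipids for full activity, and phosphatidylcholine is neutral overall. Other acid lipases have no such need, so knockouts can reach about 100% of the wild-type rate. Her substrate is better suited to examining those enzymes.

**2. What should she do with the unused material?**

Above all, she should add phosphatidylinositol to the emulsion. She can sonicate 300 µM triolein, 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar) and, optionally, 17 µM bis(monoacylglycero)phosphate in 100 mM sodium acetate, pH 4.5. After adding 5% fatty-acid-free albumin, she should incubate it with an equal volume of sample containing 50 µg protein for an hour at 37 °C.

**3. How can she verify her interpretation?**

Near-equal totals rest on limited evidence, so she should run both emulsions together and look for a wider genotype gap with phosphatidylinositol. The activity removed by 20 µM Lalistat 2 estimates LAL and should be negligible in knockouts. She should report the resistant remainder separately and confirm lysosomal enrichment, because fatty livers fractionate poorly.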